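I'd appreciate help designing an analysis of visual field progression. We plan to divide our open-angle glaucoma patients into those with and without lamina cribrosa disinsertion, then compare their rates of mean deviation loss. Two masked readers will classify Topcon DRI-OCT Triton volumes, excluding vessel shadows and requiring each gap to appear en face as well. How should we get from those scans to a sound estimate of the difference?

Secure the grouping before fitting any slopes. The Triton can display a nearly vertical dark band beside the lamina where its polarization-dependent detection misses returning light. The band survives averaging and can appear on multiple B-scans and en face, so both readers could agree on a disinsertion that isn't there. That eye would enter the wrong group and could distort your estimate.

1. Have the readers mark candidates as planned. The artifact is uncommon and most apparent defects persist, so the Triton remains a useful screen.
2. Rescan candidate eyes with polarization-diversity OCT, balancing the reference beam powers of the two orthogonal channels. A volume of 512 × 256 A-scans over 6 × 6 mm works.
3. From the complex signals E1 and E2, reconstruct a polarization-dependent image, |E1 + E2|², and a polarization-independent image, |E1|² + |E2|².
4. Find the original gap in the first image. Otherwise, you could take a mismatched slice for a gap that has vanished.
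5. Inspect that location in the second image, on B-scans and en face, with the readers still masked to the fields. A gap that fills in is an artifact. A persistent gap that no vessel shadow explains is a probable structural defect.
6. For any gap you cannot test, record the device and "Suspected laminar disinsertion; birefringence artifact not excluded." Agreement from a second polarization-dependent scanner doesn't upgrade it, because both can show the band.
7. Place eyes with a surviving gap in the disinsertion group, and eyes with no gaps or only artifacts in the comparison group. Keep eyes with only suspected gaps separate.

Then fit mean deviation over time in a mixed model with a group-by-time term, accounting for fellow eyes and your usual covariates. Report how many eyes remain suspected, and base the primary estimate on the two resolved groups.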